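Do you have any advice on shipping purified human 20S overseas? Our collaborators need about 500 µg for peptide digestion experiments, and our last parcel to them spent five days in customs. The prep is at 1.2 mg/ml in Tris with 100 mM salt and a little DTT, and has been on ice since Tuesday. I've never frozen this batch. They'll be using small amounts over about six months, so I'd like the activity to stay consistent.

I'd send single-use aliquots on dry ice, since 20S generally tolerates one freeze well. Add glycerol to 10% today, snap-freeze a little, and compare its Suc-LLVY-AMC activity with unfrozen material. Omit SDS so you can spot gate opening as well as activity loss. If they agree, freeze about 600 µg in 10 to 20 µl aliquots in low-binding tubes, keeping a few as references.

Use a courier that replenishes dry ice in customs, pack for at least a week, and ship on a Monday with import paperwork agreed. Seal the tubes in a gas-tight pouch, because carbon dioxide acidifies samples. Your collaborators should store them at −80°C and never refreeze.

If freezing changes the activity, ship in 50% glycerol by controlled −20°C courier and store at that temperature.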